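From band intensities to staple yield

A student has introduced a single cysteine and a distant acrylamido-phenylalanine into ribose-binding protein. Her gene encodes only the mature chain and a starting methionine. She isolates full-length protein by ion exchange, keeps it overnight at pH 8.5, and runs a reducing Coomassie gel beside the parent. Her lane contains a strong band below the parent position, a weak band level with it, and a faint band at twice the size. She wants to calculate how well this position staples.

The calculation follows from the possible fates of a chain.

1. A chain that reacts internally contains a loop, stays more compact in SDS, and runs faster. Call its background-subtracted band intensity S. An open chain runs with the parent and contributes to U. Chains that join in pairs contribute to D.

2. Within the stain's linear range, intensity is approximately proportional to protein mass. Load a dilution series to check that range. Every chain then contributes about the same signal, k, whatever its fate.

3. The numbers of chains are therefore S/k, U/k and D/k. Do not halve D, because each dimer consumes two chains and binds twice the stain.

4. Dividing by the total cancels k. The stapled fraction is **S/(S + U + D)**, and the fraction lost to dimer is **D/(S + U + D)**.

5. Attributing these fractions to the position requires that the preparation has not inflated D. That assumption can fail when a protein containing acrylamido-phenylalanine, or its chloroacetamido or vinylsulfonamido counterpart, is His-tagged and purified on nickel. Even good sites can then give oligomers, and the protein should be remade untagged. This student's gene encodes no tag, and she used ion exchange, so that concern does not apply.

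6. The chains must also have had an opportunity to react, or U will overstate failure. Her overnight incubation at pH 8.5 provided it. She can use the ordinary ratio from her existing sample without correction.

7. Mobility is indirect evidence, so the band assignment needs a chemical check. Addition of cysteine to acrylamide changes no mass. She should treat a denatured aliquot with iodoacetamide and measure its intact mass. Open chains gain 57 Da, whereas stapled chains do not.

If the two measurements agree, she can report the ratio as the approximate staple yield at this position. Melting temperature and ribose binding will then show whether the staple is useful.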